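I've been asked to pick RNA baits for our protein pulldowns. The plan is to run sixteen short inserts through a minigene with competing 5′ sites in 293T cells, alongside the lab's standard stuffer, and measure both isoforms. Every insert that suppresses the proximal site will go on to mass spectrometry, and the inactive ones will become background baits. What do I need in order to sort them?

Supposedly neutral inserts splice differently from one another in this assay. If our stuffer suppresses the proximal site, I could put real suppressors among my background baits and subtract the very proteins we want. I need six to nine unrelated, length-matched controls, screened for exonic and conserved intronic motifs and transfected alongside in triplicate. Using distal / (distal + proximal), I'll judge each insert against their average, their spread and the most suppressive one. That shows the disagreement, though it isn't proven to sort better. I'll assign baits only after running the panel.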